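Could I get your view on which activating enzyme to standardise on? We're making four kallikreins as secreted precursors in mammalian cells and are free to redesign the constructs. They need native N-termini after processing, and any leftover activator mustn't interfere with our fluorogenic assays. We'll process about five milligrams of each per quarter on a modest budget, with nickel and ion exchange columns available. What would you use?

I'd standardise on recombinant bovine enterokinase light chain. It cuts after its recognition site, so placing that site directly before each mature sequence gives native N-termini. Give the kallikreins C-terminal His tags and buy untagged enzyme.

Pilot enzyme to precursor ratios of 1:10,000 to 1:500 by mass, at pH 7.5 to 8 and room temperature, for 2 to 16 hours. Use the mildest complete digestion, and confirm it by intact mass after deglycosylation.

Recapture on nickel, wash the enterokinase through, and polish by ion exchange. Carry an enterokinase-only mock through to your assays to check carryover.

If one kallikrein gets nicked internally, try thermolysin, which is cheap and inhibited by phosphoramidon. A furin site avoids added activator altogether, but secreting active protease can reduce yield.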